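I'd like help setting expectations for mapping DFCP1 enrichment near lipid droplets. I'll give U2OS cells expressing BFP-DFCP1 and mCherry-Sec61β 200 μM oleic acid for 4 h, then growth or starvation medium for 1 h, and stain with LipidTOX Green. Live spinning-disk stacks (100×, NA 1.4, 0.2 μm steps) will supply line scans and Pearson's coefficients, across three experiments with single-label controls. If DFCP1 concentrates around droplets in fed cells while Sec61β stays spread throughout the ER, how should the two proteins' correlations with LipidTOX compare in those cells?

Over four hours in oleate, a U2OS cell converts the fatty acid to triglyceride in its ER and packages it into droplets. During the following hour in growth medium, it still has amino acids and serum, so autophagy stays low and most droplets persist. DFCP1 has few omegasomes to draw it away, while Sec61β continues to diffuse throughout the ER membrane.

The cell next experiences staining and transfer to the microscope. A wait of tens of minutes in plain buffer could initiate starvation and move DFCP1, but a brief rinse should do little. With staining and imaging in warm, buffered growth medium, the cell remains fed when measured.

At a droplet, a DFCP1 molecule could sit on the surface monolayer or on ER a few tens of nanometres away. With resolution of roughly 250 nm laterally, these positions look identical. That limits any claim about which membrane it occupies, but either position puts it beside LipidTOX. ER wrapping would erase the difference between the proteins only if Sec61β became similarly concentrated there, contrary to the stated distribution.

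LipidTOX, meanwhile, enters the neutral lipid core, which neither protein occupies. Around large droplets, DFCP1 will form a ring that overlaps the dye only partly, while around small ones the signals will blur together. This lowers the attainable coefficient but is unlikely to reverse the ranking, because most Sec61β lies away from droplets.

In fed cells, DFCP1 should therefore correlate clearly more strongly with LipidTOX than Sec61β does. Within the same cytoplasmic mask, a moderate positive value is likely for DFCP1 and a low or near-zero value for Sec61β. Line scans should show DFCP1 peaks flanking the larger cores with little matching rise in Sec61β, supporting enrichment at or near droplets relative to bulk ER.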